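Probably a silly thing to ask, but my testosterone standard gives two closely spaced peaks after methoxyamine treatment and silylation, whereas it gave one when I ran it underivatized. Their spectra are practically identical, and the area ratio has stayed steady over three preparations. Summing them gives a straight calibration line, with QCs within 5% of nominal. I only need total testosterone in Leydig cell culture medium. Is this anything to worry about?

No, this is normal, and your method is working. The two peaks are the syn and anti (E and Z) isomers of testosterone methoxime, each carrying a TMS group on the 17-hydroxyl. Methoxyamine reacts with the 3-ketone to give two geometries, and for conjugated ketones like testosterone's, a capillary column often separates them. Underivatized testosterone has no such isomers, which is why it gave one peak.

Summing the areas is standard practice. Nearly identical spectra, a steady ratio, a straight calibration line and QCs within 5% are just what you'd hope to see, so there is no reason to change the derivatization or try to merge the peaks.

Just integrate the pair the same way in standards, QCs and samples, using the same quantifier ion. Set them up as a peak group in your software so that it can't pick only one, and make sure any SIM window comfortably covers both. If you use deuterated testosterone as the internal standard, it will give a pair too, which you should also sum.

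The steady ratio gives you a free check when you move on to the Leydig cell medium. If one sample departs noticeably from the ratio in that day's standards, look for something coeluting under the enlarged peak. Otherwise, note in your methods that testosterone was quantified as the sum of its two methoxime-TMS isomers, and go ahead with your samples.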